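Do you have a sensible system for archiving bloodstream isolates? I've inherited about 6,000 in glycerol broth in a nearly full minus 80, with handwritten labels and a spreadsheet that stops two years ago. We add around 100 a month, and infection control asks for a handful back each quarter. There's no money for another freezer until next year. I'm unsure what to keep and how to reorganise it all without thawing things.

I'd keep the first isolate of each species per patient episode for five years, and retain resistant, outbreak, unusual and relapse isolates longer. Agree this with infection control, checking accreditation and study obligations.

1. Start new isolates now in numbered boxes with printed cryolabels, recording accession, date, organism and position.
2. Fill the spreadsheet gap from your laboratory information system.
3. Inventory one box at a time on dry ice, photographing labels. Number the boxes and leave keepers in place, since new labels stick poorly when frozen.
4. Discard duplicates, single-set contaminants and unidentifiable vials, then consolidate. Freeing 1,200 slots buys a year. If you fall short, cull the oldest routine isolates or borrow space.

For retrievals, scrape the frozen surface with a sterile loop and return the vial immediately.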